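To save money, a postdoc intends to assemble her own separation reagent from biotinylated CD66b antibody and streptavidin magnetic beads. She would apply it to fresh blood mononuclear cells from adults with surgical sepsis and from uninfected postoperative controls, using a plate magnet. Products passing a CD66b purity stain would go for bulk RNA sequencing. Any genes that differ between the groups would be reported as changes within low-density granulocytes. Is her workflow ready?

It needs a composition check first. With the EasySep CD66b kit, fresh mononuclear cells from adults with surgical sepsis yield CD66b-low CD14⁺ monocytic cells together with CD66b-high granulocytic cells, and both pass as CD66b⁺. That finding does not establish what her beads will collect from either group. If they also take monocytic cells, a difference in cell proportions could look like gene regulation.

She should examine a few products from each group as follows.

1. Block Fc receptors to limit nonspecific binding, then stain an aliquot for viability, CD66b, CD14 and CD15.
2. Prepare a control with everything except the CD66b stain, and use it to place the CD66b threshold.
3. Select live single cells with a scatter gate that includes monocytes. A tight granulocyte gate would hide the cells in question.
4. Display CD66b against CD14. Count CD66b-high CD14⁻ cells and CD66b-low CD14⁺ cells, including in the latter any that fall below the threshold. Treat CD15 as supporting evidence, since it can resolve these subsets poorly in septic samples.
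5. Convert the monocytic cell fraction, f, into a share of RNA with fr/(fr + 1 − f), where r is RNA yield per monocytic cell divided by yield per granulocyte. Supposing f were 0.05 and r were 10, about a third of the RNA would be monocytic.

The last step deserves the most attention, because a reassuring cell percentage can conceal a large contribution to the library.

If the RNA share is negligible in both groups, she can sequence and keep CD14 in her purity stain. If it matters, she should publish both cell proportions and attribute expression differences to the mixed CD66b⁺ fraction. For conclusions about granulocytes themselves, the first thing to try is sorting CD66b-high CD14⁻ cells or depleting CD14⁺ cells beforehand. Added handling can activate or lose granulocytes, so she should recheck composition, recovery and activation, and sequence the preparations that pass.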